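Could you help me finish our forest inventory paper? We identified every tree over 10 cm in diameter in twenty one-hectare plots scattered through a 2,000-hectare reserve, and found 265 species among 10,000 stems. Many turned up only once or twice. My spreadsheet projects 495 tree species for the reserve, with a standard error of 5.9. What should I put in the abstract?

Write "about 495 ± 43 species (95% interval), assuming logseries abundances". Your 5.9 matches √(α ln 2), the plateau of Fisher's formula, which takes no account of your having left 99% of the forest unvisited. Here is how to redo it.

Solving s = α ln(1 + n/α) with your species and stem counts gives α ≈ 50. With a = 20 and A = 2,000 hectares, ω = aα/n = 0.1, so S = α ln(1 + A/ω) ≈ 495. That leaves U = S − s = 230 species unseen. Now use

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x),

where x = a/(a + ω) and X = A/(A + ω). Chance variation in unseen species contributes 230 and parameter uncertainty about 245. The standard error is therefore about 22, nearly four times yours.

Before submitting, test the fit, expecting about twice as many singletons as doubletons. Even a good fit in the plots cannot establish the distribution across the reserve, and clumping is not covered.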